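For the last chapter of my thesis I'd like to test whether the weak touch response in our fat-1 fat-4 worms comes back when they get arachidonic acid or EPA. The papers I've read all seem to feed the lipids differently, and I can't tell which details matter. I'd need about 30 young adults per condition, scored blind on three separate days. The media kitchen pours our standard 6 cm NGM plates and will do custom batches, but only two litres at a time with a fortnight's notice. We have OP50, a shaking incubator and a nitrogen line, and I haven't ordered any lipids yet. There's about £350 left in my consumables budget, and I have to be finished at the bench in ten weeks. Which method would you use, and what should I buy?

I'd put the fatty acid sodium salts into NGM with Tergitol and pour small batches yourself. What matters most is limiting oxidation, feeding throughout development and matching the detergent in controls. Ask the kitchen now for two litres of unpoured NGM base in 100 ml bottles, with the usual post-autoclave additions supplied separately.

Buy Tergitol NP-40 and about 50 mg each of sodium arachidonate and EPA sodium salt, ideally in several sealed vials. Get delivered quotes from Nu-Chek Prep and Cayman. If they exceed £350, the free acids are usually cheaper and also work in Tergitol agar. Dissolve those in ethanol and match it across all plates.

Melt the agar, cool to 55°C, and add the usual supplements plus 0.1% Tergitol. Make fresh 100 mM lipid stocks in water (about 33 mg/ml) and stir in 200 µl per bottle, giving ten plates at 0.2 mM. Flush leftover powder with nitrogen and freeze it. Dry the plates for a day, seed with OP50 and allow two days for the lawn, keeping everything dark.

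Grow synchronised eggs to young adulthood at 20°C. Run mutants on vehicle, arachidonic acid and EPA, plus N2 on vehicle. I'd also include both lipids at 0.1 mM each, since the mutant lacks both. Have a colleague move worms to coded plain plates half an hour before scoring, because supplemented agar can look different. Give each worm ten alternating head and tail touches, matching animals by stage and using an independent plate batch for each scoring day.

Allow three weeks for deliveries, two for a pilot at 0.1, 0.2 and 0.3 mM, and three for scoring, leaving two spare. If rescue is weak, start feeding the mothers at L4 and score their offspring. If the bottles are delayed, mix lipid into concentrated OP50 and seed your standard plates, accepting a less certain dose. For that route, buy the methyl esters and start at 50 µM, calculated over the agar volume. Free acids, and probably their salts, can give a false negative when added just before seeding, perhaps because they're absorbed less well.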